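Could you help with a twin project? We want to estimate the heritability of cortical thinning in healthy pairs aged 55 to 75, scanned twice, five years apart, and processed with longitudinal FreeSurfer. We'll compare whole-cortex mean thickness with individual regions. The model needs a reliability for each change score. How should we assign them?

You're comparing an aggregate with its own constituents, and it's tempting to mark the aggregate as nearly error-free. But reliability is a ratio, and aggregation reduces both sides of it: local errors cancel, and so do real local differences between people.

For you, those differences are regional thinning rates. Give the mean too high a reliability and you'll undercorrect its heritability, making global thinning look less genetic than it is.

In healthy adults the two reductions roughly offset, so expect mean thickness to match a typical region or slightly exceed it. For each measure, obtain slope variance, S, from comparable adults with at least four scans spanning more than four years. Obtain error variance, E, by halving the variance of paired percentage differences from separate-day rescans. Your interval gives a reliability of S/(S + E/12.5). The ordering of measures is unstable across datasets, so draw both quantities from several cohorts and refit the twin model with each set.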